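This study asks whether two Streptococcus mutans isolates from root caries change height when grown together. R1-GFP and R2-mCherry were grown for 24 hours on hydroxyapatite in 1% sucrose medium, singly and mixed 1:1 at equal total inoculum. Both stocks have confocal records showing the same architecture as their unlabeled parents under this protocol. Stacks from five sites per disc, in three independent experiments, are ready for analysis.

**Design considerations.** A fixed color assignment can mislead when the constructs' effects on structure are unknown. An mCherry construct may aggregate one clinical isolate while sparing another, and normal growth and biomass cannot exclude this. In that circumstance, each isolate would be built with both reporters and imaged alone before a pair was selected. Here, the stock records already establish parental architecture for these exact strains on this surface and in this medium. We will therefore analyze the existing pair without further constructions.

**Measurements.** Each channel will be segmented by the same rule in single and mixed cultures. The primary outcome is each isolate's height. Secondary outcomes are volume per area and overlap with the partner. Side views will be inspected for layering.

**Comparisons.** Sites will be averaged within each disc, and the independent experiment will be the unit of replication. For each strain, we will subtract its height alone from its height in the mixture within each experiment, then report the mean difference and its 95% confidence interval as the effect of coculture.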